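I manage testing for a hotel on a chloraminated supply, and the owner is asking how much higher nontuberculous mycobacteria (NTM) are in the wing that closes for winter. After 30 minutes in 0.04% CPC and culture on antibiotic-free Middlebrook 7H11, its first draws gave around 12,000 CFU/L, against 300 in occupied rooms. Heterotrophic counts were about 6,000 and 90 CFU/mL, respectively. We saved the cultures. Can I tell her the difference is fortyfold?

That ratio may mostly reflect other bacteria. With a background of 6,000 CFU/mL, enough competitors can survive CPC to make up nine in ten colonies or more. At 90 CFU/mL, most colonies are probably NTM. These expectations rest on limited evidence, so measure the share in every sample.

Number the colonies and draw at least a tenth at random. Take extra from the closed wing, since zero NTM among 30 picks still permits about 10%. Identify bead-beaten extracts by MALDI-TOF against a mycobacterial library, including a known mycobacterium as a control. List failed subcultures separately and sequence unmatched isolates.

Compare the wings using presumptive CFU/L × (NTM isolates ÷ isolates analyzed), never applying an occupied room's fraction to a closed room. Give the owner the original counts, adjusted counts and numbers analyzed.

A small adjusted count would not clear the closed wing, because competitors can mask NTM. Resample it before and after flushing, adding qPCR, several plating volumes and an antibiotic-containing medium whose recovery you have checked.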